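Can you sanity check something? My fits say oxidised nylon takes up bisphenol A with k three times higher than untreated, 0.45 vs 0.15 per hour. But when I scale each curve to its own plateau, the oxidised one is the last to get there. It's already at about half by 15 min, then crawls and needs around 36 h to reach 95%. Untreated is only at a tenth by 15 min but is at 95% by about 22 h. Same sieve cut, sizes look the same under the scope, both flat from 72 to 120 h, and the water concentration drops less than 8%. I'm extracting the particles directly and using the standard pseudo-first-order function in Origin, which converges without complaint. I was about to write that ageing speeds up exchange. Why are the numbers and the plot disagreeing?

Trust the plot. Forcing one exponential through zero inflates k to accommodate the oxidised sample's early jump, enough to reverse your comparison. Your timings imply late rates near 0.06 per hour oxidised and 0.13 untreated. The jump probably reflects diffusion layers developing inside the polymer, or new surface sites.

1. Refit both with q = qe − (qe − q0)exp(−kt), leaving q0 free and omitting (0,0), which would restore the bias. Check the residuals.
2. Next run, add 1, 2, 5 and 10 minute samples, plus a dip-and-rinse control, since roughened particles can carry over solution. Then fit the fast phase with a transient diffusion model or two exponentials (ExpAssoc, offset zero).
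3. Compare absolute uptake too. Stronger partitioning (K = qe/Cw) can raise the uptake constant K·k while k falls.

For now, write that ageing gives faster initial fractional uptake but a slower approach to equilibrium, quoting the refitted k and times to 50% and 95%.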